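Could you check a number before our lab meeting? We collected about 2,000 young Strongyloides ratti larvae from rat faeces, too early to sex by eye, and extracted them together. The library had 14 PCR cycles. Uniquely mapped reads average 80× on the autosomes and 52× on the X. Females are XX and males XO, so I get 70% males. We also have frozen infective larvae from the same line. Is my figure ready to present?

Not yet, because your pool may be almost entirely female. Your calculation assumes that females have equal X and autosomal depth. This very AT-rich genome has an X about two points lower in GC than its autosomes, and PCR can under-represent the most AT-rich fragments. Females alone can give a ratio around 0.7.

1. Use your infective larvae, which are all XX, to make replicate control libraries. Match the pool's DNA input, polymerase, 14 cycles, sequencer and mapping filters.
2. Take their mean X:autosome depth ratio as the baseline, b.
3. Calculate the male fraction as 2(1 − R/b), where R is 52/80, or 0.65. This assumes that each larva contributes equal DNA.

If b turned out to be 0.68, you would have about 9% males. Since a 5% error in b moves that by roughly ten points, use the spread among replicates to judge whether it differs from zero.

Evidence for the low baseline is limited and labs differ, so let your own controls decide. Extra sequencing would leave any bias intact.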